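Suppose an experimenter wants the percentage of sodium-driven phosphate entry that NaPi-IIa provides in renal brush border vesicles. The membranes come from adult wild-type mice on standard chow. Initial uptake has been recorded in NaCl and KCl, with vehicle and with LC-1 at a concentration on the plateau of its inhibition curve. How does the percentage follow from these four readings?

Taking NaCl minus KCl gives a vehicle rate V, made up of NaPi-IIa flux a, NaPi-IIb/c flux b, and other flux r. LC-1 silences every SLC34 transporter, so its corresponding rate is P = r, and V − P = a + b.

In human vesicles, b adds about 20–40 percentage points, making a selective inhibitor such as BAY-767 necessary alongside LC-1. These membranes, however, come from normal mice, where b is close to zero. Thus V − P approximates a, and the usual calculation holds. Report 100 × (V − P)/V as the NaPi-IIa share.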